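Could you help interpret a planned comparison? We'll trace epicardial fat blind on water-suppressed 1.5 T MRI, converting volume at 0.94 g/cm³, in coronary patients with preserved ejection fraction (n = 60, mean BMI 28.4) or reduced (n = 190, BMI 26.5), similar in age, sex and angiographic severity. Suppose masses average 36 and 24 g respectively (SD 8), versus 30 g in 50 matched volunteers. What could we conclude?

The patient groups differ by 12 g, with a standard error of about 1.2 g and a 95% interval of roughly 10 to 14 g. Assuming a similar spread in volunteers, each group's 6 g departure from them is also well beyond sampling error.

General obesity could contribute, since epicardial fat rises with BMI and the preserved group is heavier. However, BMI differs by only 1.9 units, or 7%, whereas fat mass is 50% higher. Explaining the whole gap would require over 6 g per BMI unit, which is implausible with a within-group SD of 8 g. A rough slope of 1 to 2 g per unit explains 2 to 4 g. Simple indexing agrees, giving about 1.27 versus 0.91 g per BMI unit.

Measurement could also contribute, because fat spread thinly over a dilated heart is harder to trace. That would have to hide a third of the depot to produce this result, which is unlikely with volumetric tracing of bright fat. The density factor scales all groups equally.

The supported conclusion is that coronary patients with reduced ejection fraction have substantially less epicardial fat than those with preserved function, with volunteers lying between them. A BMI-adjusted difference of roughly 8 to 10 g should remain and is worth reporting. This is a cross-sectional association, so it cannot establish whether fat loss contributes to dysfunction or follows it, or whether individuals first gain and then lose fat.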